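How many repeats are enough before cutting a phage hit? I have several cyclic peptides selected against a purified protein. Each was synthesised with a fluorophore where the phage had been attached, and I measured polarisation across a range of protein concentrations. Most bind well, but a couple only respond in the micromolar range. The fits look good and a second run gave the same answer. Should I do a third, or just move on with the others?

A third run would test the same molecules, so it cannot tell you whether the peptides are weak or the fluorophore is weakening them. You need a different form of each peptide.

Putting the dye where the phage sat sounds safe, but dye and linker can make contacts, or favour conformations, that the fusion never did. Having several copies on a particle might also have concealed an attachment penalty. The resulting error can be large enough to put your best binder last. Evidence for this is limited, and it does not establish either terminus as generally better.

Get your hits made without a label and measure them by surface plasmon resonance, then rank on those values. Ideally, also move the dye to the other terminus, keeping the rest unchanged, and repeat your titration. A shift much bigger than your run-to-run variation points to label interference. For later assays, keep a conjugate that matches the unlabelled Kd within a few-fold.

Cut the doubtful pair if they remain weak without dye. Avidity does carry such peptides through selection.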